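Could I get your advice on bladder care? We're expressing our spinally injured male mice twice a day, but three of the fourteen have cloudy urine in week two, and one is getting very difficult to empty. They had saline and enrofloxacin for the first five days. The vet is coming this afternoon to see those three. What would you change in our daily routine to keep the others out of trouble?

I'd go to three expressions a day, as close to eight hours apart as you can manage, because retained urine is the main driver of infection. Return to twice daily once bladders are consistently small, and keep checking males throughout the study.

The mouse that is hard to empty could have a urethral plug, so ring the vet now. Don't squeeze harder, as the bladder can rupture. If he is distended and passing nothing, he can't wait until this afternoon.

For the others, use slow, steady fingertip pressure and feel again afterwards to confirm emptying. Check the penis each time for plugs, swelling or prolapse, and soften any crust with warm saline. Wash and dry wet skin, apply barrier ointment, and change damp bedding daily.

Keep urine dilute with gel or wet mash on the floor and long sipper tubes. Give dehydrated mice about 1 ml of warm subcutaneous saline, provided they can be emptied. Log weight, bladder size and urine appearance daily, and report blood, hunching or falling weight the same day.

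Collect fresh urine from all three for culture and sediment before antibiotics restart, since cloudiness can also come from crystals or semen. Ask the vet whether to screen the other eleven, and about switching drugs if cultures show enrofloxacin resistance.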